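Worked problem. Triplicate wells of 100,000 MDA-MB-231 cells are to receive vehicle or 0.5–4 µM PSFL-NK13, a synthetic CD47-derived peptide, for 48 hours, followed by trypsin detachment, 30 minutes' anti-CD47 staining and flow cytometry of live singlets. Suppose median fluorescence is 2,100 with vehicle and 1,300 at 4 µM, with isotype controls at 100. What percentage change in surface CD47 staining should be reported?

The isotype signal represents background and should be subtracted from both readings. This leaves 2,000 units of specific staining with vehicle and 1,200 with 4 µM peptide.

One concern is that a synthetic peptide could alter staining through its charge, composition or residual synthesis reagents. Counterions such as trifluoroacetate would reach roughly tens of micromolar at most, too little to shift the pH of buffered medium appreciably. Dead cells are excluded, and the isotype signal is unchanged. Even losing the entire background of 100 could not explain a fall of 800. A scrambled peptide would help support a claim of sequence specificity, but it is not needed to calculate the change in staining.

A CD47-derived peptide might also compete for the antibody. That would require it to contain the recognised epitope and remain present during staining. Removing the medium, detaching and resuspending the cells should dilute free peptide by roughly a thousandfold or more, leaving a few nanomolar at most against typically tens of nanomolar antibody. A short fragment is also likely to bind much more weakly than folded CD47, so appreciable competition is improbable.

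Trypsin can remove surface epitopes, but both groups undergo the same detachment, and an equal proportional loss cancels in the ratio. Vehicle staining remains 21 times background, showing that ample epitope survives. Nothing given suggests the large difference in digestion needed to explain the result.

The change is therefore (1,200 − 2,000)/2,000 × 100 = −40%. It should be reported as a 40% decrease in background-corrected surface CD47 staining after 48 hours with 4 µM PSFL-NK13, leaving 60% of the vehicle level. Omitting the background correction would give a slightly smaller decrease of about 38%.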